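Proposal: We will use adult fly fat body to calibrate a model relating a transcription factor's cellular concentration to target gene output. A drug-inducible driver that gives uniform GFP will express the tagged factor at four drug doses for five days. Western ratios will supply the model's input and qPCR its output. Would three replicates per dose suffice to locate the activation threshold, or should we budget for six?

Review: The replicate number depends on an earlier matter, which is that the model describes one cell while its input comes from thousands ground together. Whenever a subgroup responds strongly, a summary of the whole makes the response look weak and widespread. Immunologists see this in mixed T cell lines, where a few highly sensitive clones barely move the antigen dose needed for a half-maximal response.

Here the western ratio is that summary. If a few cells hold most of the factor and make the target transcripts, you will place the threshold too low. Six replicates would only tighten the interval around that error.

Uniform GFP does not exclude this, because another protein under the same driver can accumulate in only a minority of fat body cells. The evidence is limited to one protein, so test yours. Budget first for tag staining at each dose on day five, with uninduced controls and an independent nuclear stain. Where cells divide into two groups, measure the responding fraction per animal, model the groups separately, and average their outputs in proportion. Then choose the replicate number from the variation in both that fraction and the blots.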